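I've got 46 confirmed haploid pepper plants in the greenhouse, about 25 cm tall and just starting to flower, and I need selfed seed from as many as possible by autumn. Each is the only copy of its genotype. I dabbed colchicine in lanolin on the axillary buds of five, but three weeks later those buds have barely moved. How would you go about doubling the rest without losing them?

I'd back up every plant, then use a short colchicine treatment in small batches. Your five may still grow, since colchicine often stalls buds for a month or more, especially under an intact shoot tip. Wipe off the paste and prune above them. Green, firm buds are worth waiting for, while brown ones suggest an overdose.

1. Take two or three cuttings per plant and root them with IBA under high humidity. Keep these untreated.
2. Check for spontaneous doubling. Leave any branch with plentiful pollen or seeded fruit to self.
3. Cut the others back to three or four healthy axillary buds, keeping the leaves and one untreated lower shoot. Remove the flowers.
4. Put cotton wool on the buds, wet it with 0.2 to 0.5% aqueous colchicine plus a drop of Tween 20, and wrap it. Leave it for 24 hours in shade, then rinse. Wear gloves and eye protection, and collect the waste, as colchicine is highly toxic.
5. Start with ten plants split between the low and high doses, and treat the rest a week later if the buds aren't scorched. Keep the untreated shoot pinched so it doesn't take over.
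6. After four to six weeks, check new shoots by flow cytometry or look for plump, stainable pollen. Judge each branch separately, because chimeras are common, and retreat failures on fresh buds.
7. Bag and hand-self fertile flowers, ideally at 20 to 27 °C, and harvest fully ripe fruit.

Allow four to five months from treatment to seed, including about two for ripening, so start now and plan for heat and lights if autumn is close.

For stubborn genotypes, try oryzalin on spare cuttings, or culture nodes on about 0.04% colchicine for four to six days, which gives better control but takes longer. Haploid peppers overwinter well in a warm greenhouse, so any that miss this season can be treated again.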